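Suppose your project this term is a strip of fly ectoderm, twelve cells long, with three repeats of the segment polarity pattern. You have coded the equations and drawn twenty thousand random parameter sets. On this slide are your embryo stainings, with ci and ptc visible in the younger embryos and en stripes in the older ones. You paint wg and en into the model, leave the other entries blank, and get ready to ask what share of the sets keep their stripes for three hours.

Those blanks could cost you around five in six potential successes. Your embryos already express ci and ptc, but your simulated cells must build CN from scratch, and meanwhile WG can turn en on permanently in the wrong place. So, for each parameter set, take one cell without EN or HH and use a root finder to get steady ci, CI, CN, ptc and PTC. Start every cell outside the en stripes there. The size of the gain is known from just one model, so run it both ways and show me both fractions.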